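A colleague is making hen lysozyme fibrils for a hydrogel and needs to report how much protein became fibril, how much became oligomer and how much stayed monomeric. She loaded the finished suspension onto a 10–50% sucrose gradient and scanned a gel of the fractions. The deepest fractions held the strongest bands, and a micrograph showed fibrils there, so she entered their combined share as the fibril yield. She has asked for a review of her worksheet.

Measure the fibril yield by pelleting, and use the gradient only to divide up what stays in solution. Dense oligomers can end up alongside fibrils in heavy sucrose, so the worksheet may credit them to the yield. The micrograph establishes that fibrils are present but cannot establish their share of the mass.

She should resuspend an aliquot without sonication and centrifuge it in its own buffer for 30 minutes at 100,000g. The ratio of supernatant to unspun concentration is s, and the yield is 100(1 − s)%.

That supernatant should go straight onto her gradient for 4 hours at 113,000g, beside fresh lysozyme. After correcting for fraction volumes, she can take m as the proportion running with the fresh protein. Monomer is then 100sm%, and oligomer is 100s(1 − m)%, bottom fractions included.

This overlap is known mainly from one synuclein variant, and lysozyme may differ. She should verify that the spin clears preformed lysozyme fibrils, check gradient recovery, and image both the pellet and the deepest fraction. Fibrils in the latter call for a longer first spin.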